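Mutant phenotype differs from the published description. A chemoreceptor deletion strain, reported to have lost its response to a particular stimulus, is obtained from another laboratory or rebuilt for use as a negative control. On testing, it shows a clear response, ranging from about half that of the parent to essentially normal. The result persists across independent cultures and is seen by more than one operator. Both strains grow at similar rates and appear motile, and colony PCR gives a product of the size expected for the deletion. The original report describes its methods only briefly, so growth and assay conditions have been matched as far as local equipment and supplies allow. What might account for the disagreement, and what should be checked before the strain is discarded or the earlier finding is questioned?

Most likely another receptor detects the stimulus under your conditions. Growth medium changes receptor expression, and higher concentrations can recruit low-affinity receptors, so both results may be right. Check the following in order.

1. Run a dose series over four or five orders of magnitude with parent and mutant together. A shifted threshold suggests a second receptor. Vary growth medium and harvest density too, particularly as the residual response varies.
2. Include buffer alone and a motile, nonchemotactic cheA or cheY mutant. If that strain responds, suspect flow, growth or altered swimming speed. Use fresh, pH-matched stimulus from another lot to exclude contaminating attractants.
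3. Restreak to single colonies and run PCR with primers inside the deleted region, using the parent as a control. A correctly sized deletion product does not exclude a mixed culture or an intact copy elsewhere.
4. For a metabolisable stimulus, consider energy taxis or, with sugars, phosphotransferase-mediated sensing. Test a nonmetabolisable analogue or an aer deletion.
5. Ask the authors for their full protocol and their parent strain, and compare stimulus delivery and scoring time. Adding acid, for example, can acidify the whole chamber, so a mutant that forms no band minutes later may still sense a pH gradient. In that case, film the first seconds at a micropipette source that leaves bulk pH unchanged. Sequence the genomes if the difference persists, since backgrounds drift and suppressors arise.

Keep the strain, but use the cheA mutant as your negative control meanwhile. Question the observation only if the authors' verified strains disagree with it under their own protocol, though its interpretation may depend on the assay.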